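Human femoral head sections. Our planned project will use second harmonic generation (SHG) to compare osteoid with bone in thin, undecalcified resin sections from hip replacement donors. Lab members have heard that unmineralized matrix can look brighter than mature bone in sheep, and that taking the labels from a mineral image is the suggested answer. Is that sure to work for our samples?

It is the best first attempt, though success in human tissue needs a pilot to confirm. In healing sheep lamellar bone, sparsely fibrillar deep osteoid gives SHG past the mineral edge and can exceed bone in brightness. Labels based on mineral have the advantage of needing no explanation for that contrast.

1. Collect SHG and backscattered electron images from a handful of sections before any decalcification. Each pair must share a section, because successive cuts differ.
2. Register on features inside the tissue and confirm that they coincide. High-energy backscatter omits osteoid, so fitting outer borders would distort the overlay.
3. Measure any SHG overhang. The sheep value of about 8 µm may not transfer.
4. Calculate the osteoid-to-bone intensity ratio from unsaturated, background-corrected regions of like lamellar orientation, outside the mineral transition. A value over one means your osteoid is brighter too.
5. If there is an overhang and the landmarks align well, adopt mineral-based labels for the project. If they align poorly, correct the registration before scoring any donor.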